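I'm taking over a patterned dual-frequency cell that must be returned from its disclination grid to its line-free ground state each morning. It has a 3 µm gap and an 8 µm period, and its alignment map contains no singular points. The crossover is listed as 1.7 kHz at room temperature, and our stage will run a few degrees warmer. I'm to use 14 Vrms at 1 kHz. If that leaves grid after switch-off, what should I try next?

The obvious fear is that flaws in the pattern require those lines, but the map has no singularities to demand them.

I notice instead that the procedure only holds the system in a third state and then lets go. Nothing in that guarantees a crossing of the barrier between the two resting states. Some imprint of the original probably survives and guides its return.

Here the third state is the upright director. Going down to 100 Hz or turning up the voltage would be more of the same, and after a few failures I might discard a perfectly good cell. Low-frequency drive alone simply isn't a reliable way to erase this grid.

The useful setting is one I wouldn't have guessed. Near the crossover, despite the vanishing dielectric anisotropy, the director fluctuates strongly and the lines break apart. I shouldn't park at 1.7 kHz, because my warmer stage will have raised the crossover. I'll find where the aligning effect reverses at that temperature, then sweep downward across it at 8 Vrms, using 5 kHz to 1 kHz if that comfortably brackets it. I'll allow tens of seconds and watch for breakup. Once a hold at 1 kHz has left the cell mostly vertical and without lines, I'll switch off and check the relaxed texture for periodic patches.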